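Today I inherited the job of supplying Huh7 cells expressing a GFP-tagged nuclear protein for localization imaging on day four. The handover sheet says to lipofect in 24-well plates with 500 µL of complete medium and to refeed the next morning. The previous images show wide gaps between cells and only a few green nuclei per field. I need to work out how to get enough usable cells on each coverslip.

My first instinct is to add more DNA and lipid, but those gaps bother me. If the transfection is setting off apoptosis, more complexes could make things worse, and refeeding will not stop caspases that are already active. Blocking them from the outset could give me more survivors, with a larger share of them green.

I'll pipette 1 µL of 50 mM Q-VD-OPh in DMSO into each well for 100 µM, wait 20 minutes, and add the complexes on top. The morning feed must contain inhibitor too, or I'll be withdrawing it early. At 48 hours I can wash twice and switch to normal medium until imaging.

I can't assume this carries over to Huh7, since the evidence covers so few lines. I'll set up triplicates at 10, 30 and 100 µM, with matched DMSO and untransfected controls. On day two I'll count live green cells in spare wells, floaters included, and check whether the sub-G1 fraction falls. The lowest dose with the full benefit wins. Nobody should borrow these cells for apoptosis work.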